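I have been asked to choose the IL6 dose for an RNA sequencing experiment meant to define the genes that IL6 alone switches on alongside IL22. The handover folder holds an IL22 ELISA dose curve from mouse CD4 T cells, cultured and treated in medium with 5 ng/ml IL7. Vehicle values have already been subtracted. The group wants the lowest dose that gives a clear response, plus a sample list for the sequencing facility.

My dose choice depends on what that curve represents, and every point on it includes IL7. IL7 can do little alone yet make a weak IL6 dose effective. That interaction survives subtraction, so I could pick a dose that fails by itself and label a joint response an IL6 signature. The synergy is documented in just one lymphoma line, so I need to check our cells before ordering libraries.

I will wash them well, prepare everything in IL7-free medium, and test 0, 1, 10 and 50 ng/ml IL6 at both 0 and 5 ng/ml IL7. Each arm gets a positive control. After 24 hours I will collect supernatants and count live cells.

For each dose, I need the IL22 increase over that arm's own vehicle, both per well and per live cell. If the increase is consistently greater with IL7 across preparations, and deprived cells remain healthy and responsive, IL7 is amplifying the response.

I will choose the dose from the IL7-free curve and submit vehicle, IL6, IL7 and combined samples. If the cells cannot manage without IL7, we must describe the signature as conditional on it.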